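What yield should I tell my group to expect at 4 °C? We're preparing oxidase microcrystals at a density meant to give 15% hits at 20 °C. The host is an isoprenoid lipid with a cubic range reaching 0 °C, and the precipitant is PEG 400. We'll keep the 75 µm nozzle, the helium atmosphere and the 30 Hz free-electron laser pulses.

Keeping the hardware fixes the size of the opening, but you measure downstream of it. Extruded materials take whatever shape their consistency and surroundings allow, and a probe crossing more material meets more particles, sometimes together.

In your case the pulses themselves help shape the target. They break a warm cubic stream off regularly, while a cold one, already wider and probably stiffer, can accumulate in blobs. Quoting 15% would therefore probably undersell the run.

Tell them provisionally to expect 25–30% hits, up to about double. The share indexed may slip from around 90% towards 80%, most likely through multiple hits, leaving roughly 22–25% of frames indexed instead of 14%. Support for these sizes is slim. To refine them, film with the beam on, average dozens of diameters at each temperature, and take the cold-to-warm ratio r. Your estimated hit fraction is 1 − exp(−0.16r), which you should update with a brief cold run.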